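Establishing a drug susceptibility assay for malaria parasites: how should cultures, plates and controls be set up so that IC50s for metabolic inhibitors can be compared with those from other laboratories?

I'd use the 72 hour SYBR Green I assay, following the WWARN procedure, and run reference strains every time. Ratios to 3D7 usually compare better between laboratories than absolute IC50s.

- Grow authenticated, mycoplasma-free parasites in RPMI 1640 with 25 mM HEPES, bicarbonate, hypoxanthine and 0.5% Albumax II, at 37°C in 5% oxygen and 5% carbon dioxide. Synchronize twice with 5% sorbitol.
- Seed rings at 0.5% parasitemia and 1.5% hematocrit, using 100 µL per well. Fill the outer wells with medium to limit evaporation.
- Test about ten twofold or threefold dilutions in duplicate, keeping DMSO constant and ideally at or below 0.1%.
- Put vehicle, uninfected red cell and full-kill controls on every plate. Include chloroquine and dihydroartemisinin against 3D7 and Dd2 in each run.
- At 72 hours, freeze and thaw the plates, add 100 µL of SYBR Green lysis buffer, and leave for an hour in the dark. Read at about 485 nm excitation and 530 nm emission.

Accept runs with Z' above 0.5, at least fourfold growth and two clear plateaus. Fit a four-parameter curve and report the geometric mean and confidence interval from at least three independent runs.

For metabolic inhibitors, medium composition matters especially. Folate and para-aminobenzoic acid antagonize antifolates, pantothenate competes with its analogues, and serum binds lipophilic compounds. Plasma lipids can blunt fosmidomycin, probably because parasites salvage geranylgeraniol for protein prenylation. Albumax can contain it too, so match the supplement between laboratories even when drug-free growth is identical. Report the formulation, gas and timing, and reserve one Albumax lot for the study.

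Add a pathway control where possible. Rescue by 200 µM isopentenyl pyrophosphate supports an apicoplast target, while resistance in parasites expressing yeast dihydroorotate dehydrogenase points to that enzyme or cytochrome bc1.

Extend to 96 to 120 hours with a lower inoculum for delayed-death compounds such as doxycycline. If a compound interferes with fluorescence, use hypoxanthine incorporation or parasite lactate dehydrogenase instead. Before collecting much data, exchange a few blinded compounds with a partner laboratory to reveal any systematic offset.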